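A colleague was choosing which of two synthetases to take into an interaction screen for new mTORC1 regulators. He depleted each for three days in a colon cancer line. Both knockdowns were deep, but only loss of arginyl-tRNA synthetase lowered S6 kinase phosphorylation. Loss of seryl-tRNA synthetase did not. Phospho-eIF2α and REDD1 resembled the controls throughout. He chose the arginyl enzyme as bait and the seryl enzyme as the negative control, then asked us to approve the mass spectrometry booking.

This choice could commit the screen to chasing an ordinary consequence of reduced translation. After days of depletion, synthesis can be down by roughly two-thirds with both markers unchanged, while an equally deep knockdown of another synthetase spares it. Before booking, he should measure [³⁵S]methionine/cysteine incorporation for each target on day three, against non-targeting siRNA. If it falls, he should impose the same deficit for three days with titrated cycloheximide, and separately with lactimidomycin. Should those treatments also lower phosphorylated over total S6 kinase, reduced translation could explain his hit.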